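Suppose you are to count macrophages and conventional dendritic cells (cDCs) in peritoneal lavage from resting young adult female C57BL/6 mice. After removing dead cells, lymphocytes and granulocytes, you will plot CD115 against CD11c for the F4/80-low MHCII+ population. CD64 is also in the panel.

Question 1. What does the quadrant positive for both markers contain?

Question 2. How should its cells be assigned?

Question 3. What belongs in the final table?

Answer 1. Cells bearing both CD115 and CD11c here are a mixture of monocyte-derived macrophages and probable cDCs. Calling them all macrophages risks inflating that count, dropping them loses real macrophages, and CD64 cannot separate them.

Answer 2. Stain the surface, fix, permeabilize and stain for RELMα, setting the cutoff with a fluorescence-minus-one control. Positive cells are monocyte-derived macrophages.

Answer 3. Add those positives to the CD115+ CD11c− macrophages, and list CD115− CD11c+ cells as cDCs. Because a negative stain does not prove lineage, give the RELMα-negative double-positive cells their own row as probable cDCs.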